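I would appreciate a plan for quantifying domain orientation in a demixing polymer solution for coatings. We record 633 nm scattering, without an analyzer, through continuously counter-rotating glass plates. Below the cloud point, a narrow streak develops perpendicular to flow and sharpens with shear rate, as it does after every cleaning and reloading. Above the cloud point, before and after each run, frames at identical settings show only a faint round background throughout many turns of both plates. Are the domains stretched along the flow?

Yes, that is the reasonable reading. Such streaks are misleading when they come from the plates or optics, in which case they occur without a scattering sample and may come and go as the glass turns. Your warm frames already cover every angle of both plates with a clear liquid in the gap, and they contain no streak. With no analyzer, changing birefringence cannot simply be letting more stray light through, either. Go ahead with the ordinary analysis and leave the streak unmasked.

1. Locate the beam center and define the flow direction as 0°. Use unsaturated frames, and exclude the beam stop and its holder.
2. Subtract the round background measured above the cloud point, allowing for the change in transmission.
3. For each pixel at distance r from the center, calculate θ = arctan(r/L), where L is the sample-to-screen distance. Convert this to q = (4π/λ)sin(θ/2), with λ = 633 nm.
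4. Choose a q band that clears the beam stop and resolves the streak. Keep it the same for all shear rates.
5. Average the intensity within that band in azimuthal bins several times narrower than the streak, and plot it against azimuth.
6. Find the centers and widths of both peaks, and check that they lie about 180° apart. Peaks near 90° and 270° indicate domains elongated along flow, because long objects spread light mainly across their length.
7. Plot peak width against shear rate at matched temperature and time after cooling, using your repeat loadings to estimate uncertainty. Narrower peaks are consistent with greater elongation, better alignment, or both.

In the caption, give the q band and flow direction, and mention the streak-free warm frames. Your conclusion concerns micron-scale domains. A claim that the polymer chains themselves are aligned would need separate evidence, such as suitable X-ray measurements.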